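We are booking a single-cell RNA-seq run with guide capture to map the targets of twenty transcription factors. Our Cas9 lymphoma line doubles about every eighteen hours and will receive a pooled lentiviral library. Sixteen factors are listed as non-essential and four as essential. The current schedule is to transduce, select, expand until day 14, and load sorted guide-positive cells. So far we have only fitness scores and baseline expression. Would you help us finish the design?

The biggest improvement is to move the harvest forward. In a dividing pool, a strong response at days 3–5 can be gone after a week, perhaps through overgrowth by functional cells or compensation. Capturing a guide does not prove that its cell is null, and a non-essential score does not make waiting safe. The evidence is narrow and reports conflict, so begin by checking your line.

1. Pilot several factors by bulk RNA-seq on days 2, 3, 4, 5 and 7, with controls on each day. Allow for a later window if a protein is stable.
2. At every harvest, measure frameshifts or protein loss. Also record the guide-positive fraction, divided by that in a parallel culture without Cas9.
3. Book the earliest day with a reproducible signature, before dropout. If you cannot pilot, use day 4 for the sixteen non-essential factors and day 2 for the essential four. Transduce more cells to replace the lost expansion.
4. Include three guides per factor, replicate transductions, and both non-targeting and safe-locus cutting controls.
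5. Budget cells for small effects. If a fraction f of a guide's cells is null and a target changes r-fold, their average changes about (1 − f + fr)-fold. Halving expression in 40% of cells gives only a 20% drop.
6. Sum counts by guide and replicate, then test against same-day controls, starting with FDR below 0.1 and absolute log2 fold change above 0.2.
7. Confirm that fold changes correlate across guides, adjacent days and an independent experiment. Even early hits may be indirect.

Keep day 14 if the adapted state interests you. A signature that fades as frameshifts decline suggests selection, while fading despite continued protein loss suggests compensation. Do not call any factor inactive from that late sample alone.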